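Judging by the customary phosphorylation stain, you might think that cells with synuclein deposits seldom die. Yet in mice whose synuclein is fluorescently tagged, some deposits escape that stain, and these often occupy dying cells. The reason is unknown, but the consequence is general: a marker that fails in the sickest cells gives a picture dominated by healthier ones.

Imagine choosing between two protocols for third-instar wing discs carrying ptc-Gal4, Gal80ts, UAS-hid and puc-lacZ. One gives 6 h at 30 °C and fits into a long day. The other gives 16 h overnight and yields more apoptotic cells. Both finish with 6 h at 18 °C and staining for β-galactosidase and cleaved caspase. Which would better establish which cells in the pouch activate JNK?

Match the parts before deciding.

| Part | Mouse brain | Wing disc |
|---|---|---|
| Event sought | Deposit formation | JNK activation |
| Evidence used | Phosphorylation stain | puc-lacZ |
| Where it fails | Often in dying cells | Late in apoptosis |
| Why | Unknown | Probably the death process |
| False impression | Few affected cells die | Only survivors respond |

The overnight protocol supplies more dying cells, but leaves little reporter in them. The match stops short of the remedy: an unstained deposit still has a fluorescent outline, whereas a cell's outline holds no record of JNK activity.

Choose the 6 h pulse, even though it kills less, because with 6 h of recovery it displays puc-lacZ in dying cells and survivors together. Don't shorten the day by dissecting as soon as the pulse ends. The reporter has a delay of several hours, which the analogy couldn't tell you, and would look almost uninduced. Dissect 12 h after the first shift, alongside equally shifted discs without hid.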